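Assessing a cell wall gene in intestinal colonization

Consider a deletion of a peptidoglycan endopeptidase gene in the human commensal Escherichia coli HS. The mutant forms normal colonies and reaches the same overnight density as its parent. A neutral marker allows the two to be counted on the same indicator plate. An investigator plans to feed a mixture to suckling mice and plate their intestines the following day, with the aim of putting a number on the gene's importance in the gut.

That number may depend heavily on the growth phase of the cells fed. Some wall mutants are distorted during exponential growth yet resemble wild type once growth stops. An overnight inoculum can then show less than a twofold disadvantage where growing cells would show one many times larger. Multiplication in the animal is no safeguard, because bacteria may face bile in their initial state and divide only after reaching shelter. A sound design therefore includes both phases.

Begin at the microscope. Compare the length, width, and branching of mutant and parent, both growing and stationary. Use the medium intended for the inoculum, as severity can vary with medium. Expression measurements cannot replace this step. A phenotype that changes with phase makes the second inoculum especially important, while similar shape and stress tolerance in both phases make it less so.

Next, prepare one mixture of stationary cultures and another of exponential cultures. Consult each strain's own growth curve when harvesting, and confirm morphology in the finished mixtures. Treat them alike and match their colony-forming units, since misshapen cells can give different viable counts at the same optical density.

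After recovery, calculate a competitive index for each animal:

CI = (mutant/parent recovered) / (mutant/parent plated from that animal's inoculum).

Compare log(CI) between the two groups, and express the phase effect as the ratio of their geometric means.

Two controls aid interpretation. Competing the same mixtures in broth exposes general growth or handling penalties. A short bile challenge in each phase shows whether a fragile envelope is a plausible cause.

Finally, state the phase beside every CI. Unequal results indicate a phase-dependent colonization defect. Results close to one in both groups indicate a minor role in that host at that time. The effect is documented only narrowly, and early killing remains an unconfirmed explanation, so its size must be measured for each new mutant.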